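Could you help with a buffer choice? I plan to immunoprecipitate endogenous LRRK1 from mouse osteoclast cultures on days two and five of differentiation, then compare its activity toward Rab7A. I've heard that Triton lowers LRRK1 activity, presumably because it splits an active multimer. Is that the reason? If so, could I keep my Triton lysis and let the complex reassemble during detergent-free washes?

GFP-LRRK1 from HEK293 cells does come down less active in 1% Triton than in 0.3% CHAPS or 1% digitonin, at similar yield. The reason is unsettled. Triton could split a multimer, remove a partner, or carry over and inhibit the reaction, so don't rely on washing to undo it. Avoiding Triton throughout covers all three.

Whether endogenous osteoclast LRRK1 suffers likewise is unknown, but switching costs little, and endogenous LRRK1 is active after CHAPS lysis. Harvest both days in 0.3% CHAPS with phosphatase inhibitors, and wash without Triton.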